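Low thioflavin T fluorescence can hide amyloid fibrils

Monomeric Aβ42 incubated with an eightfold mass excess of non-ionic amphipol (NAPol) gives only a slight rise in thioflavin T (ThT) fluorescence, yet electron microscopy shows fibrils that look as abundant as without polymer. Relying on ThT alone would lead you to treat a fibril-containing sample as soluble peptide.

One possible, untested explanation is that the polymer coats fibrils and blocks dye binding. Alternatively, it may really reduce fibril mass, since grids can look crowded even when only a minority of the peptide is fibrillar. Either way, image the sample by negative-stain microscopy before calling it fibril-free.

First, incubate peptide with and without polymer until the polymer-free control forms fibrils. For 150 μM Aβ42 at pH 9.0 and 37°C, use 24 hours.

Next, dilute each sample to 15 μM, adsorb 5 μL for one minute on a glow-discharged carbon grid, and stain with 0.75% uranyl formate for one minute.

Then compare several fields from each sample for fibrils. Do not take small spheres as proof of oligomers, because empty NAPol particles are about the same size.

To measure inhibition, try pelleting, although it isn't validated for this mixture. First confirm that, with polymer, preformed fibrils pellet and fresh monomer does not. Once the polymer-free control plateaus, read both samples against matched blanks, centrifuge, and measure total and supernatant peptide by HPLC. If polymer lowers fluorescence clearly more than pelleted peptide, quantify without dye. If both fall proportionally, report reduced aggregation. If neither falls, keep using ThT. This tests whether ThT under-reports aggregation, but not why.

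The mismatch is known for this peptide, polymer and ratio at pH 9.0 and 24 hours. Whether it extends to neutral pH or other mixtures isn't established.

If you want oligomers without fibrils, form them first in 5.5 mM dodecyl phosphocholine under the same incubation conditions. Then add the eightfold excess of NAPol for 20 minutes and remove the detergent with adsorbent beads. These samples show flat ThT and no visible fibrils after 24 hours, as do oligomers left in detergent. With charged amphipols at up to a twofold mass excess, however, the oligomer mostly dissociates and then aggregates.

Use ThT on its own to follow fibril formation by additive-free Aβ42, where it agrees with microscopy, or in a mixture where it already tracks a dye-free measure of fibril mass. Otherwise, when amphipol is present and the signal is low, image the sample to see whether it contains fibrils, and claim partial inhibition only after measuring aggregated peptide without dye.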